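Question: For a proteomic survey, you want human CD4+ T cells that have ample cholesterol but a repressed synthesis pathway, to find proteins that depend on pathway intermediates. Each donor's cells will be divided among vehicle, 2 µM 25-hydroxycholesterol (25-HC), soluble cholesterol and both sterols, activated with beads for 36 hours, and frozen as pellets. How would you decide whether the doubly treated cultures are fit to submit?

Model answer: Variation between donors is the obvious concern, but every donor supplies all four conditions and so serves as their own control.

The harder problem is that the desired state is built from two treatments, one to shut a pathway down and one to replace its product, which are assumed to act independently. Whenever the second can undo the first, the combination may simply return cells to their untreated state. Good viability and normal function would look like success either way.

Here 25-HC is meant to hold SREBP-2 target genes down while cholesterol meets the cells' needs. If the genes came back on, proteins that depend on intermediates could return to normal. The survey would find too few, and might suggest that intermediates do nothing.

This is a real hazard, because in human CD4+ T cells at 36 hours, soluble cholesterol restores the transcripts that 25-HC represses. Textbook feedback predicts the opposite, and the cause is unknown.

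I would therefore accept cultures on the basis of gene expression. Reserve RNA from all four conditions and measure LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR. Subtract the reference Ct from each target Ct, calculate 2^(−ΔCt), and divide by the donor's vehicle value. Submit the doubly treated cells only if their transcripts remain about as low as with 25-HC alone. If expression has recovered, these pellets cannot represent a repressed pathway.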